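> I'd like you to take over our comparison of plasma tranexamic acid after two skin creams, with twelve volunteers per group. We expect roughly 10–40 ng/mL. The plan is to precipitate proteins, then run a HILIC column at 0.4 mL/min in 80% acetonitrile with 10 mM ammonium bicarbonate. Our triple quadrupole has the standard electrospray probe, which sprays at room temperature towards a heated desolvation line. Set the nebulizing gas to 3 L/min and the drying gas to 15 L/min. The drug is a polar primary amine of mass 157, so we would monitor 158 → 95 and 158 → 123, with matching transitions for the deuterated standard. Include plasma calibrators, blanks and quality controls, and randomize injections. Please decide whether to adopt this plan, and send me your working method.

Each concentration will come from a peak-area ratio, which requires the drug to survive preparation, elute and reach the first quadrupole at m/z 158. At 10 ng/mL, fivefold dilution and a 5 µL injection put just 10 pg on the column, so we can't afford to lose much signal.

Recovery and plasma suppression could vary, but the deuterated standard should track both. Blanks and the second transition cover interference, and randomization covers drift. The fragments make sense too, as loss of ammonia and water followed by carbon monoxide.

But will the ion actually arrive as 158? I know that protonated primary amines readily hold on to acetonitrile, and we're spraying 80% acetonitrile at 0.4 mL/min from an unheated probe. The desolvation line may strip it off, but much of the drug could remain at 199 and be discarded by the first quadrupole. Bicarbonate could also give a carbamate at 202, though I'd expect that to be less persistent. The standard would suffer equally, preserving the ratio while both peaks sank towards noise. Calibrators would reveal poor sensitivity without explaining it. I consider this a substantial risk, though I can't predict its size.

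So I'll adopt the plan with the precursor left open until I've infused drug and standard into the actual mobile phase at full flow and scanned about m/z 100–300. If 158 dominates, your transitions stand. If 199 dominates, I'll increase desolvation heating and declustering voltage, then compare the recovered 158 transitions with 199 → 158 and 199 → 95, keeping the pair with the best signal to noise in plasma extract.

My working method is to mix 50 µL of plasma with 200 µL of acetonitrile containing the deuterated standard, centrifuge and inject 5 µL. I'll use your HILIC conditions in positive mode, with nebulizing gas at 3 L/min and drying gas at 15 L/min. Plasma calibrators will span 2–100 ng/mL, with blanks and quality controls at 6, 25 and 75 ng/mL. The volunteers' samples will run in random order once the precursor is settled.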